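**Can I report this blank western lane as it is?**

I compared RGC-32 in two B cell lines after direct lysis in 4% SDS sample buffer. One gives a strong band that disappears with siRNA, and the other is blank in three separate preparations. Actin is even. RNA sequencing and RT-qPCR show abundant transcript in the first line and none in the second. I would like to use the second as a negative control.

Yes, report the protein as undetectable under your conditions and use that line as your negative control. A blank lane deserves a second extraction with 300 mM NaCl when the mRNA is abundant or you have reason to expect weak expression, because SDS alone can underreport RGC-32. Your second line has no detectable transcript by two methods, so the RNA and protein agree, and there is no discrepancy for poor recovery to explain. Keep your current buffer and show the RNA results alongside the blot.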